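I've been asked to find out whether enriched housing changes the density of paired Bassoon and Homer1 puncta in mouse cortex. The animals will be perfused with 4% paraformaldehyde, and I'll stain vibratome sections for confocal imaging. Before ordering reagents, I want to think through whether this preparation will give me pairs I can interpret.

When would preparation stick unrelated terminals together? That happens with synaptosomes floating in a tube, where formaldehyde clumps them and even unfixed particles aggregate with spinning and time. My terminals will be fixed inside intact tissue and never suspended or pelleted, so that problem doesn't apply.

Cortex is crowded, so I'll estimate chance apposition in the ordinary way, by rotating one channel, and score blind to housing. I'll keep the paraformaldehyde perfusion and order the usual staining reagents.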